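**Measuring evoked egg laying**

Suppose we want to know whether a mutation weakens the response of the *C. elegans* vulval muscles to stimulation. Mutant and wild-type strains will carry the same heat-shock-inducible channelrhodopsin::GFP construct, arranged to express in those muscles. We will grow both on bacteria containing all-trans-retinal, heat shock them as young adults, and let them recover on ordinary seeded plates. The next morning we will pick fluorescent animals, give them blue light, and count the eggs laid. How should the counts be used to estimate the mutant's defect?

The counts can measure a muscle defect only if the opsin works in both strains, and the ordinary recovery plates put that in doubt. With the heat-shock-induced silencer Arch, worms raised on retinal but removed from it within 3 hours of induction show no light-induced paralysis over the next two days. About 90% respond if feeding continues. Channelrhodopsin also requires retinal and may fail in the same way, in which case two sets of low counts could hide a real difference. Picking fluorescent animals is no safeguard, since a tagged opsin can glow without working.

Proceed as follows.

1. Seed recovery plates with bacteria containing retinal. The 500 µM used for Arch is a reasonable starting dose. Return the worms to these plates directly after heat shock.
2. Choose one assay time. Arch reaches its full response at 12 hours and is best tested at 12–24 hours, so begin in that window and confirm that it suits your channelrhodopsin.
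3. If ordinary plates would be more convenient, split one induced wild-type batch into continuous retinal, no retinal, and the proposed transfer schedule, with about 15 animals each. Set aside unsupplemented siblings during rearing for the no-retinal group and heat shock them alongside the rest. Score all three at the chosen time.
4. If the transferred worms respond less than the continuously fed ones, try 3 hours of retinal feeding and retest. Adopt a transfer schedule only if it matches continuous feeding. Even the move at 24 hours that a tagged Arch line tolerates needs this comparison for a different opsin.
5. For each strain, subtract the mean light-period egg count of no-retinal animals from that of retinal-fed animals. Compare these evoked counts across independent inductions.

For the present experiment, keep both strains on retinal until illumination, and estimate the defect once the wild type shows clear evoked laying.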